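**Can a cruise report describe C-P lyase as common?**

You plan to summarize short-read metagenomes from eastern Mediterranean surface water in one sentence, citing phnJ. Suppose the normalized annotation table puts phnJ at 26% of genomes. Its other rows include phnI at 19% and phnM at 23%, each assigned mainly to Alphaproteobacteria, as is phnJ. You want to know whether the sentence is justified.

**When to worry:** A claim based on phnJ is unsafe when its required partners contradict it. That is the case over much of the surface ocean, where short reads put phnJ roughly an order of magnitude above phnI and the two genes tend to match different lineages.

**What applies here:** Your table already contains the comparison that matters. The highest estimate is only about 1.4 times the lowest (26 ÷ 19), and all three genes point to the same group. This is normal for the phosphate-poor Mediterranean, where the subunits agree within twofold. Any of the three would lead you to call the pathway common, so the explanation for the mismatch in other waters cannot change your conclusion. There is no need to audit reads or rebuild the reference set.

**Action:** Cite phnJ as intended. Write that C-P lyase is common in these surface samples, with about a quarter of genomes carrying it by the phnJ estimate, and attach the annotation table as usual.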